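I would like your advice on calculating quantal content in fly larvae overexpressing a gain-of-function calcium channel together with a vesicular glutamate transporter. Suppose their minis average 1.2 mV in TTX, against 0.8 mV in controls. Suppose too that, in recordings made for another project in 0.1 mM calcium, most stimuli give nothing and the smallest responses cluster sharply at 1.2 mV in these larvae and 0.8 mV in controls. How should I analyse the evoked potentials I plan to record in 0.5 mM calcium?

Set the smallest evoked responses beside the mean mini for each genotype. Yours agree, at 1.2 mV in the experimental larvae and 0.8 mV in controls, so the usual calculation is appropriate.

Large minis deserve that comparison because, at fly junctions overexpressing certain gain-of-function calcium channels, they can stay enlarged in TTX and may contain several vesicles. The warning sign would be a normal first evoked peak lying below the mean mini. Dividing by that mean could then underestimate release.

Your 0.1 mM recordings show no such gap. With most stimuli failing, the first cluster estimates the response to one vesicle, and it is just as enlarged as the minis. Substituting the control value would inflate your count by half.

At 0.5 mM calcium, correct each evoked average for nonlinear summation and divide it by that genotype's mean mini. Vesicle size and receptors are worth investigating separately, since these recordings do not say why the quanta are larger. For quantal content, go ahead with the ordinary ratio.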